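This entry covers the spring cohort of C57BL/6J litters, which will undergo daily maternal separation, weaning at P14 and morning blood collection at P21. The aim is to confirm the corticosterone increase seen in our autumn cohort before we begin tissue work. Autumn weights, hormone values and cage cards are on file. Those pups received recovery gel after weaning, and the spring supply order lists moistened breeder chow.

Running this cohort as ordered could produce a normal corticosterone result that is wrongly logged as a failed replication. Low-protein, vitamin-free gel alone can lower weight and raise corticosterone, whereas chow tends to leave both near control values.

1. Check the autumn gel's composition sheet, because the increase may partly reflect malnutrition.

2. For replication, match the gel, amount, feeding window and chow access, and report combined separation and nutritional stress. For adequate nutrition, keep the chow and consider behavior or stress reactivity, because resting corticosterone may not rise.

3. Agree on humane endpoints for poor growth, and log rescue chow, because it changes the treatment.

4. Pilot each candidate diet against normally reared controls, with several litters each, because the evidence is thin and even a discounted autumn effect may not apply.

5. Allow 16 × (SD/difference)² litters per group, using the SD of litter means, for 80% power at two-sided α = 0.05. A difference near zero calls for another diet or outcome.

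6. Plot corticosterone against weight by diet and sex, because a rise confined to light pups suggests a nutritional contribution.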